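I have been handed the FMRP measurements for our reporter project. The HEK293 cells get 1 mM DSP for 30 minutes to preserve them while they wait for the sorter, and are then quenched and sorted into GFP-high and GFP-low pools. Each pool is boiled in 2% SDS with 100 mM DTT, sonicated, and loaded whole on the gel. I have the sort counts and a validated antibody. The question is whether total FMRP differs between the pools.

Seeing FMRP next to millimolar DSP makes me stop and trace where the protein goes. That pairing causes trouble when cells are lysed in mild detergent and the lysate is cleared before a pulldown. Crosslinks probably tie FMRP's RNA-protein assemblies into networks, and the spin removes them. For that kind of job I would start near 10 µM and check both pellet and supernatant across a dose series.

Here, though, the cells go straight into hot SDS and DTT. The DTT cleaves the disulfide in the DSP linker, and the SDS takes the assemblies apart. Everything is loaded, so there is no discarded pellet in which FMRP could be lost. I have no reason to lower the dose, and doing so might weaken the preservation I need for sorting.

I will keep 1 mM as written. I will load equal cell numbers, stay within the linear range of detection, and normalize FMRP to a total protein stain. Then I will compare the pools across independent sorts.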